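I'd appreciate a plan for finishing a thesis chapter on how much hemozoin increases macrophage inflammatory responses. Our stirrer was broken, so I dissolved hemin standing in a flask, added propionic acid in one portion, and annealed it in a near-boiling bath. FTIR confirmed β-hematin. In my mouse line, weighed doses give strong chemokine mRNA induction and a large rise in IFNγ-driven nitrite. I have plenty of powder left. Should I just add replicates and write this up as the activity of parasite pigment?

Look at the powder under a scanning electron microscope first. Your conditions probably produced clumped nanocrystals, which FTIR cannot distinguish from parasite-sized ones. Per microgram, they induce more chemokine message, and at 50 µg/ml you can expect about triple the IFNγ-only nitrite instead of double. Replication would preserve that bias. Those figures rest on a single mouse line, so measure the gap yourself.

Start by borrowing a stirrer. Dissolve hemin (500 mg) in degassed 0.1 M NaOH (100 ml) with 30 minutes of gentle mixing. Keep it moving while you bring the pH to about 4 with propionic acid, drop by drop across 20 minutes. Switch off the stirrer and anneal for 18 hours at 70°C. Wash in 0.1 M sodium bicarbonate three times for three hours, with water between washes, then alternate methanol and water three times. Dry under vacuum over phosphorus pentoxide.

Next, qualify this and every later lot, remaking any that fail. You want evenly sized crystals of 0.8–1.0 µm in the micrographs. On a Cu Kα powder pattern, after accounting for the instrument, the (031) and (131) reflections should have half-height widths around 0.3°. Nanocrystals give around 0.8°. Narrow reflections alone won't exclude overgrown crystals, which tend to induce chemokines weakly.

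Then plate both powders at 5, 25 and 50 µg/ml, each with and without IFNγ at 100 U/ml. Read nitrite at 24 hours, confirm that powder alone does nothing, and express each combined treatment as a ratio to IFNγ alone. The difference between lots estimates your original batch's bias. Don't rescale by surface area, which would greatly overcorrect.

Finally, obtain natural pigment and run it next to the qualified lot, matching heme content. It carries lipids and can be the stronger stimulus. That evidence is limited and leaves crystal size unexamined, so let your own comparison decide what the chapter says about parasite pigment.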